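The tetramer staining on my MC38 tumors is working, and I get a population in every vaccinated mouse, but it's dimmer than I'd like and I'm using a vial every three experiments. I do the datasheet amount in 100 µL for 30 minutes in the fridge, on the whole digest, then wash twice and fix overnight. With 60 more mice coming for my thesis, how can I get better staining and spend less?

Enrich the T cells, pretreat with dasatinib, and titrate the tetramer in a smaller volume. Together, these should improve both brightness and cost.

Use CD45 or CD8 beads to remove tumor cells and debris, then stain 1 to 2 million cells in 50 µL. That alone halves your use at the same concentration. Try four or five twofold dilutions on pooled tumors, choosing the lowest concentration that preserves separation and frequency.

Give the cells 50 nM dasatinib for 30 minutes at 37°C to limit TCR internalization, then add tetramer without washing. Compare 30 minutes at room temperature with your fridge condition. Add surface antibodies afterward, on ice, since some CD8 clones interfere with binding. Leave dasatinib out of cells intended for stimulation.

Replace overnight fixation with 15 to 20 minutes in 1 to 2% paraformaldehyde, then wash and store cold and dark in buffer. If staining is still dim, use a PE or APC tetramer and follow it with an unconjugated antibody against that fluorochrome, at about 10 µg/mL, to stabilize binding.

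Pilot this with an irrelevant tetramer control, then keep one protocol and lot for all 60 mice, since better staining may raise your frequencies. Ask the NIH Tetramer Core Facility before reordering, as eligible labs pay little beyond shipping.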